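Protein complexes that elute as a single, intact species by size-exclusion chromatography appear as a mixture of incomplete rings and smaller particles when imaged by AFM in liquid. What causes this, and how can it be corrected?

The likeliest cause is that adsorption to mica pulls the rings apart, followed by dissociation on dilution and damage from the tip. Chromatography usually runs at micromolar concentrations, whereas AFM samples are often nanomolar and in a different buffer.

To distinguish these, first move to an unscanned area. If rings start intact and lose subunits over successive frames, the tip is responsible. Use a soft cantilever, a free amplitude of 1 to 2 nm and a setpoint of at least 90%.

If they are broken in the first frame, check the diluted sample in imaging buffer by mass photometry or chromatography. Dissociation there calls for the original buffer, including any stabilising nucleotide or metal, and dilution immediately before use. You can also deposit a more concentrated sample for just 10 to 30 seconds before rinsing.

If the diluted sample is intact, change the surface. Weaken adsorption by reducing nickel or polylysine, if used, or raising monovalent salt. Alternatively, tether tagged complexes to a supported lipid bilayer. Keep the sample wet throughout, since the air interface also damages proteins.

As a fallback for structural imaging, crosslink with 0.05 to 0.1% glutaraldehyde for five to ten minutes in amine-free buffer, quench with Tris and repurify. If gaps persist, check the stock by negative stain, because nearly complete rings can coelute with complete ones.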